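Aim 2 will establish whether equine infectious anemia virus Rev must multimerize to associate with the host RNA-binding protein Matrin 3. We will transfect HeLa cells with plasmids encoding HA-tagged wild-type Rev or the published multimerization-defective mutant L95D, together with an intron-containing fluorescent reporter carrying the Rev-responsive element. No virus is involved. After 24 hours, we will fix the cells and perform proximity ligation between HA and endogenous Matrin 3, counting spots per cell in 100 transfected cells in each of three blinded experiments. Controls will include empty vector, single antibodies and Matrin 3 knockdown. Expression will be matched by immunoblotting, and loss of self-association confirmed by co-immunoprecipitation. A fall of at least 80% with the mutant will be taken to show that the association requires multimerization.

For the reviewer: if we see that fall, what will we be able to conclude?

Matrin 3 is predominantly nuclear, whereas Rev shuttles between nucleus and cytoplasm. The number of ligation spots therefore depends on how much Rev is in the nucleus as well as on what it associates with there. L95D could alter import, export or nuclear retention, through lost multimerization or independently of it. A mutant that accumulated in the cytoplasm could give an 80% fall while remaining fully able to associate with Matrin 3. I do not know that it does so in these cells, but nothing proposed would reveal it, since a whole-cell immunoblot pools the compartments.

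Several other explanations are adequately covered. Matched expression argues against simple degradation of the mutant. Empty vector, single antibodies and Matrin 3 knockdown address nonspecific signal, and blinded replication makes counting bias an unlikely source of so large an effect. The absence of virus is no objection, because the reporter supplies the responsive element.

That RNA does raise a second ambiguity. Rev and Matrin 3 could generate spots by occupying the same transcript without touching. Replacing a leucine with a charged residue could disturb the fold, and with it RNA binding or a Matrin 3 contact surface. Co-immunoprecipitation would confirm that self-association is lost, but would not show that this loss caused the fall. A stringent threshold does not help, since each alternative could produce a large effect.

As written, the result would support the conclusion that L95D reduces the proximity of Rev to Matrin 3 in HeLa cells. I am confident that it would not establish a requirement for multimerization, and the aim should adopt the narrower reading unless two additions support the stronger one. First, measure HA staining in the cells being scored, and compare nuclear spots at overlapping levels of nuclear Rev. If those levels do not overlap, the comparison cannot separate association from location. Second, test whether restoring self-association to L95D with an unrelated oligomerization domain restores the signal. A deficit that persists at matched nuclear levels and is rescued in this way would make a good case for the requirement, although a failed rescue would leave it open.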